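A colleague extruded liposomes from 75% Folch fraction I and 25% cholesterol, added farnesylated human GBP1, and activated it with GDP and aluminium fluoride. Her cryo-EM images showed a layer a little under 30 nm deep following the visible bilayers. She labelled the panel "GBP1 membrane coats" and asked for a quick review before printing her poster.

The label is sound. Doubt would arise with plain Folch, where activated GBP1 mostly polymerises into free discs and stacks, and where adding phosphatidylserine or PI(4,5)P2 fails to recruit it. Her vesicles contain 25% cholesterol, which supports binding, as brain polar lipid extract does. The layer also follows the bilayer and matches the expected thickness of about 28 nm. Because findings on these lipids vary among groups and may not apply everywhere, she should check that the panel represents her other fields, then print it as planned.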